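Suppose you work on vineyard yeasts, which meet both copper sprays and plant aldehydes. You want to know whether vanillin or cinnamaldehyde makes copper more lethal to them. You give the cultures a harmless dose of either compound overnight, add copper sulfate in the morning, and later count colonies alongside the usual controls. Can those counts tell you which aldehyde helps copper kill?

They answer only for overnight pretreatment, because timing can reverse an aldehyde's effect. In *Mycobacterium tuberculosis*, methylglyoxal sensitizes when added with copper, while para-hydroxybenzaldehyde sensitizes when added a day earlier. Swap their schedules and each appears to protect, although that evidence is thin. Yeast may differ, so run both schedules side by side with matched controls. For each, calculate log10(combination / aldehyde only) − log10(copper only / untreated). Negative means sensitization, and positive means protection. Confirm the sign in independent experiments, and always report the schedule with the answer.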